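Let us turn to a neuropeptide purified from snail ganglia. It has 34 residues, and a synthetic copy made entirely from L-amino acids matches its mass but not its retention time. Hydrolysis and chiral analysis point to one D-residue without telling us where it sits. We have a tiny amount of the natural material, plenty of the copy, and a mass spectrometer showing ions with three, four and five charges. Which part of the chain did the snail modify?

Inversion changes no fragment masses, so we must read intensities, and our biggest decision is which precursor to break. Many of you will pick the lowest charge, reasoning that less mobile protons preserve stereochemical differences. But a lower charge can fragment beautifully and lose the location altogether, while a higher one reveals it. The mechanism is unknown, and the evidence comes from a single lipidated peptide.

So make a version with a known central D-residue and compare the charge states before touching the snail material. Keep whichever best reveals that site. If you cannot make one, treat the higher abundant charge as a guess.

Now record twenty HCD spectra each of natural peptide and copy, starting at 20% normalised collision energy. Scale every fragment to the sum of matched b and y ions, subtract copy from natural, and t-test the doubly charged y ions. Suppose y16 gains most. It comes from cleavage after residue 18, so suspect 17 or 18, report about three residues, and confirm by synthesis. If nothing gains, remember that only central sites are expected to show.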